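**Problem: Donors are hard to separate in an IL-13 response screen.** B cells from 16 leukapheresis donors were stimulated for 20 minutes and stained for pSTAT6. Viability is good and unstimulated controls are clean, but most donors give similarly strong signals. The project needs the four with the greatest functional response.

**Possible cause:** Similar phosphorylation can conceal different responses. A tail-shortened IL-13Rα1, whose abundance depends on the donor, activates STAT6 but blunts downstream output.

**Remedy:** Change the endpoint. Incubate paired B-cell wells, one with 20 ng/mL IL-13 and one without, for about 24 hours. Choose donors by the percentage-point gain in CD23-positive live B cells over their own untreated well. Retain pSTAT6 as a check on early signaling.

**Verification:** Data on this effect in donors are scarce, so make sure the chosen four score similarly from another vial.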